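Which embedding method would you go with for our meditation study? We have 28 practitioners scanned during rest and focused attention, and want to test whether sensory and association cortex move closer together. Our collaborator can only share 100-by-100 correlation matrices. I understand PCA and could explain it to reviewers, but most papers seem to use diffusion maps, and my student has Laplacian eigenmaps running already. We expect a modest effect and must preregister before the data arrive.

I'd use PCA. At 100 regions it usually gives much the same sensory to association axis as diffusion maps, with fewer settings and a scale that is easier to interpret. Diffusion maps are better for direct comparison with published work, so include them as a sensitivity check (alpha 0.5). Their defaults (normalised angle kernel, 10% of edges) can miss contraction on coarse atlases, so also register a cosine kernel and 50% and 90% retention. Report every version, since the best for meditation is uncertain. Laplacian eigenmaps are fine for ordering regions, but their normalised eigenvectors can hide contraction.

I'd preregister these choices:

- Fisher transform the matrices, zero the diagonals and keep all edges, since the usual threshold leaves only ten per region. Check 50% retention as a secondary analysis.
- Fit PCA to an independent group matrix with the same atlas, or the average of both conditions. Project every matrix onto those fixed axes without rescaling, which avoids individual alignment.
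- Choose whichever of the first three components best matches a published sensory to association map.
- Define the outcome as the mean default mode score minus the mean visual and somatomotor score, with default mode oriented positive.
- Use a two-sided paired permutation test. With 28 people you have 80% power for a standardised paired effect of about 0.55, so a modest effect could be missed.

Rehearse on public data before registering, and ask your collaborator now about motion summaries, scan lengths and global signal regression, since you can't recover those details from the matrices.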